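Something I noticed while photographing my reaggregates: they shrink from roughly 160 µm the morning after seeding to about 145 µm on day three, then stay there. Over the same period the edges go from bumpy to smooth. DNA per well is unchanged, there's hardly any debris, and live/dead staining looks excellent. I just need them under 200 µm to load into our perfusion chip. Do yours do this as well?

That is normal compaction, and it's what healthy reaggregates typically do. The cells first gather loosely, then tighten their contacts and close the gaps, which smooths the outline. Going from 160 to 145 µm is about a 25% drop in volume, and with stable DNA, little debris and good viability, there's no sign that you're losing cells.

They're comfortably under your limit, so I'd load from day three, when the size has settled and they tolerate handling better. Check the largest ones in your photographs, since an occasional fused pair is what tends to block a channel. Collect them just before loading so they don't stick together, and use a wide-bore tip prewetted with BSA-containing buffer.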